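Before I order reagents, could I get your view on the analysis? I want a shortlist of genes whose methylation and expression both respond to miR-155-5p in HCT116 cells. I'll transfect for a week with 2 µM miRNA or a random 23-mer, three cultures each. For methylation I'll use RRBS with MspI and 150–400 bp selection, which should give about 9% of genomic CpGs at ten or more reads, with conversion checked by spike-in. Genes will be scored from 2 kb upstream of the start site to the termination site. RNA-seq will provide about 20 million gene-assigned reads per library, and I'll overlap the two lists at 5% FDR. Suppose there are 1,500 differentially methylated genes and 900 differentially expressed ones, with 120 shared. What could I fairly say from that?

My first question is whether the two assays see the same genes, since 9% of CpGs sounds sparse. But that is roughly 2.5 million sites, concentrated by MspI in CpG-rich regions, including the promoters of most expressed genes. Scoring whole gene bodies broadens the coverage further, and 20 million assigned reads should measure most meaningfully expressed genes. The assays would have to cover largely separate sets to undermine the shortlist, and I expect them to share most expressed genes. Some responses will be missed, but that doesn't invalidate those found.

Next I wonder how surprising 120 is. If roughly 12,000 to 15,000 genes are testable in both assays and contain both lists, chance gives 1,500 times 900 divided by that total, or about 90 to 113. The overlap is therefore at most modestly enriched on those assumptions. That matters for claiming the responses are coupled, but a gene can respond in both ways without any overall enrichment, and that is all your shortlist requires.

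I also notice that 2 µM is far above the usual nanomolar doses for duplex mimics. The random 23-mer accounts for general oligonucleotide and delivery effects if its chemistry matches, so the comparison holds for this treatment, though it may not reflect physiological miR-155 levels.

I think you could fairly report 120 candidate genes showing both altered methylation, at the CpGs assayed, and altered expression after a week of miR-155-5p treatment relative to the control. State how many genes were testable in both assays, and note that the 5% FDR applies to each parent list rather than to their intersection. I wouldn't call them direct targets or say that methylation drove expression. I would go ahead, and rank them by effect size and by whether the methylation change lies in the promoter or gene body.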